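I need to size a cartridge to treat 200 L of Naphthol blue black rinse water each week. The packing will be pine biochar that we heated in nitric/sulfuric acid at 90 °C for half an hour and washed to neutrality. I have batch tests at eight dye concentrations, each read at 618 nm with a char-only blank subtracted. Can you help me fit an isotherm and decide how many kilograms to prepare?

A fit to these readings could overstate capacity and leave your cartridge undersized. Even washed, such harshly oxidized char can leach material that apparently binds dissolved dye and red-shifts it about 35 nm. This mimics removal, and blank subtraction cannot undo it.

First scan your supernatants, subtract the spectrum of a matched char-only extract, and compare with dye alone. Fit only if peak position and shape agree and dye added to the solid-free extract reads like your standards. Otherwise, withhold the capacity and remeasure by a validated method, such as chromatography with spike recovery.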